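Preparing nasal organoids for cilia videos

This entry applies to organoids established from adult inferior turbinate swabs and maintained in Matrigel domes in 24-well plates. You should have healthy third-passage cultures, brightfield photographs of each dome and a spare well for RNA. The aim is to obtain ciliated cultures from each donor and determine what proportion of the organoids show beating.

Open the lumens before starting differentiation. Most nasal organoids remain solid during expansion, and their inward-facing cilia probably lack space to develop. The immediate medium switch used for hollow lung organoids can leave them nearly motionless.

1. Expand for about ten days after splitting. Record the proportion with lumens and the lumen diameters, because growth alone does not establish readiness. Harvest the spare well as your expression baseline.
2. On day 0, replace the medium with Advanced DMEM/F-12 plus 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. Feed again on day 2. This is the key step, during which cavities enlarge, so add no growth factors, DAPT or other inhibitors.
3. On day 4, repeat the measurements. More hollow organoids and larger lumens show that the pretreatment has worked.
4. Change that day to PneumaCult-ALI containing its supplements, heparin, hydrocortisone and 10 µM DAPT. Replace it every two days. DAPT inhibits Notch signaling, which favors ciliated cells.
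5. Examine the inner rims at about 400× on days 10–14, when dense beating is expected. Set an early, consistent recording day, because mature cultures stay stable for only about two weeks.
6. Divide the number of beating organoids by the total examined, including solid ones. Choosing attractive examples conceals poor cultures.
7. Stain for acetylated tubulin, or test for raised FOXJ1 and SNTN against baseline, to confirm differentiation independently of movement.
8. If beating is scarce, look for absent lumens before giving DAPT longer, since space may be the limit. For persistently solid lines, try several pretreatment durations beside a direct switch, remembering that other durations are unvalidated.

Step 2 rests on qualitative observations from a single lab, and others report mixed outcomes. Check its value by skipping it in a matched well on your first run. Its influence on beat frequency is unknown.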